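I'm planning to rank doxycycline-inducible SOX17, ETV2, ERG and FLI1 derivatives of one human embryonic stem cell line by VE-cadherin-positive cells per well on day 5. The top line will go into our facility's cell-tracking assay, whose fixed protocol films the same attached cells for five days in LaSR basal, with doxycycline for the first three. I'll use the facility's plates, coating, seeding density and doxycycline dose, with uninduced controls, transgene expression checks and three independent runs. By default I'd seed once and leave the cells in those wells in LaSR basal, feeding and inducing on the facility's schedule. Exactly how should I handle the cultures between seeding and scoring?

The ranking has to predict which line gives the most VE-cadherin-positive cells in the facility's assay, so each handling choice can be judged against that use.

The first concern is that forward-programming protocols often include replating or added growth factors, and the four factors may depend on these to different degrees. ETV2 can drive endothelial conversion fairly directly, whereas SOX17, for example, might perform better with extra help. Undisturbed culture in basal medium could therefore understate a line's potential. However, the facility films the same attached cells for five days in that medium. A line that succeeds only after replating or supplementation would fail there, so adding either could select the wrong winner.

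The second concern is that crowding, proliferation and detachment will influence the count. With the same plates, coating and seeding density, those effects should also occur during filming, and positive cells per well appropriately includes them. Likewise, a line may lose VE-cadherin after doxycycline withdrawal, but it would face the same two days without induction in the facility.

The remaining concerns are leaky expression, transgene silencing and variation between differentiations. The uninduced controls, expression checks and three independent runs already address these. Differences in expression between derivatives would complicate a claim about which factor is intrinsically strongest, but the decision here is only which line to use.

None of these poses a material risk of choosing the wrong line, so the default should stand. Seed once, keep the cells attached in the same wells in LaSR basal, and feed on the facility's schedule, with doxycycline for the first three days and none for the last two. Score on day 5, without any intervening passage, sorting or supplements.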